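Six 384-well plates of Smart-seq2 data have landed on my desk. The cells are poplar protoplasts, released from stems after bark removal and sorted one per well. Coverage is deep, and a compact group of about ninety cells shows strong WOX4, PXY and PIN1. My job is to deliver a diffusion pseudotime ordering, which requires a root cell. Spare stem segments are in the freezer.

A quick ordering rooted in those ninety cells could run the ray lineage backward. Sorting and deep coverage cannot recover initials that went out with the bark, and poplar rays express that same marker trio. I can't rely on an in situ either, since rays threading through young xylem would stain about where I'd expect progenitors.

So I need known endpoints. From the spare segments I'll laser-dissect fibers in transverse sections, pitted vessels in tangential sections, and rays in the central part of tangential sections. I'll aim for three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections, and book roughly six times longer for rays.

After sequencing, I'll correlate each well with the three whole transcriptomes, then count upregulated genes shared between each cluster and reference. Labels require both measures to agree. Only afterward will I pick provisional ray and fusiform roots from what remains.

Other groups' experience varies, so I shouldn't presume these ninety are rays. I'll check their reference match and look for photosynthesis genes.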